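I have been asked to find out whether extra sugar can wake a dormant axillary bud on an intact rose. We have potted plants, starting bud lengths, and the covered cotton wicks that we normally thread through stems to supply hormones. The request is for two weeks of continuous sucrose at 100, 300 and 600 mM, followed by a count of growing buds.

The wicks will do for 100 mM. At 300 mM and above, though, sucrose can crystallize along cotton even under a cover. A dormant bud might then just be an unfed one. Diluting would abandon the question, so I will keep both high doses and deliver them through the rachis, the central stalk of the leaf at the bud's node.

I will remove all but the two leaflets nearest the stem and immediately immerse the freshly cut tip in a supported 1.5 mL tube of solution, refilling to keep it submerged. After a week, I will trim 0.5 cm to renew the absorbing surface and reimmerse it at once.

Each route wounds differently, so each needs its own osmotically matched mannitol controls and its own analysis. Wick-fed benzylaminopurine at 50–500 µM will test whether the buds can respond under our lighting.

The evidence covers just one cultivar, and late uptake is unverified. I will weigh tubes against an evaporation blank throughout and recut early if uptake stalls.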